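A cell biologist would naturally assume that an unloaded carrier does nothing. Yet empty lipid-protein nanodisks can expand cultured mouse blood progenitors, and nobody knows why. Testing loaded disks against buffer therefore exaggerates what their cargo does. Any tool that makes an intervention possible may also contribute to its result.

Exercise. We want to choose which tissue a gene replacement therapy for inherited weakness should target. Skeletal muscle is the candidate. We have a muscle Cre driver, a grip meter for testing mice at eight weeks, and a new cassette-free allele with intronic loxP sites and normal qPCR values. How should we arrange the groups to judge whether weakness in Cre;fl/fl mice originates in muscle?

Solution. The floxed allele corresponds to the disk, and deletion to its cargo. The tempting control, Cre;fl/+, has a wild-type copy that would conceal recessive damage from the insertions. Weakness arising in nerves could then be assigned to muscle, sending the therapy to the wrong tissue.

Even with intronic sites, no cassette and no qPCR change, a floxed allele can approach a null without Cre. Test four age-matched groups: fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl. Measure grip, and protein in muscle and spinal cord. Normal Cre-negative homozygotes with weak conditional mutants support targeting muscle. If both are equally weak, the site remains unknown. Unlike a carrier, the insertions can't be diluted, so you would need a better allele or muscle-specific rescue before choosing.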